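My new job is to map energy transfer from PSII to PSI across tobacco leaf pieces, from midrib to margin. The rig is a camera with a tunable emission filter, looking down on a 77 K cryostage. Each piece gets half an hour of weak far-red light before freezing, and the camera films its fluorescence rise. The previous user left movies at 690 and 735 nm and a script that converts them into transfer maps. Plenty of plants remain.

First I need an Fv/Fm spectrum, because that decides where to image PSI. Every pixel collects direct PSII emission, which the script would count as transfer. Simply tuning far to the red will not help, since PSII's tail fades more slowly than the PSI band.

Using fresh, matched pieces with replication, I will measure R = Fv/Fm at 690 nm and at 730–780 nm in 10 nm steps, and collect an Fm spectrum. I will image at the minimum of R, probably near 750 nm.

For each tissue region, I will then fit R(λ) = RI + (R690 − RI)γ(λ), where γ(λ) = (a + bλ)/Fm(λ) is the PSII share and RI is pure PSI's Fv/Fm. Least squares gives a, b and RI. I need the trough reproduced, RI below all observed R, and γ between zero and R/R690.

The script should map S = (R/R690 − γ)/(1 − γ). Leaving γ out could inflate S by roughly 0.1. My γ depends on a model, so I will also draw maps for values from 0 to 0.20.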